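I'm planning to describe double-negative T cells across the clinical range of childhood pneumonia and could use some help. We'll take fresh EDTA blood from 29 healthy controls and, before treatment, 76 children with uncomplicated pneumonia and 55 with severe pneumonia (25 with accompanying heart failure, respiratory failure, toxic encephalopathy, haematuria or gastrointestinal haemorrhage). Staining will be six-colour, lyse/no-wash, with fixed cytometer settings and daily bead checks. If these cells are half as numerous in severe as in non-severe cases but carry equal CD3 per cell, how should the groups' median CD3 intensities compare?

A median intensity describes the typical cell, so halving the number of cells shouldn't move it. I need to ask whether anything in the tube makes equal CD3 look unequal.

First I think about the antibody, which stays in the sample without a wash. Fewer target cells could leave more antibody per cell, but double-negative cells are a small minority of T cells, and staining is normally near saturation. Halving them barely changes the supply. Unbound antibody adds background, as might residual plasma from very sick children, but after dilution in lysing solution both should be small beside bright CD3 staining.

Then I consider the anticoagulant and lysing solution. EDTA removes calcium, which routine CD3 staining doesn't require. Lysis and any fixative can alter scatter and fluorescence somewhat, but they would have to act differently by severity to create a difference. With fresh blood and the same timing, I see little reason for that. Sampling before treatment avoids treatment effects, and fixed settings with daily beads cover instrument drift.

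Finally, could unlysed red cells or debris from the complicated cases enter a gate defined partly by absent markers? They would need to pass as CD3-positive lymphocytes and make up a sizeable share of events to shift the median, which is unlikely with ordinary gating.

I expect essentially the same median CD3 intensity in severe and non-severe cases, a ratio near one. The twofold difference will appear in cell counts, with the severe group's individual medians only slightly less precise.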